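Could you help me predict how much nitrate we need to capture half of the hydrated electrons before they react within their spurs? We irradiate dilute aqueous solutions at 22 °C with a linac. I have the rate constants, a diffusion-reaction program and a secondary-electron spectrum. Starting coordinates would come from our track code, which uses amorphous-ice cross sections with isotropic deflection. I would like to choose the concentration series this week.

A quick run would underestimate early recombination and probably recommend too little nitrate. Ice elastic values randomize direction too weakly for liquid water, particularly below 20 eV, so your electrons would begin their chemistry too far from their partners. Isotropic deflection is the right way to use those values, but it does not cure this.

First, install liquid-microjet-derived elastic mean free paths, using σ_el = 1/(nλ_el) and n = 33.4 nm⁻³. Sample deflections from the accompanying differential cross sections, weighted by sin θ. Avoid simply boosting the old table, since one factor cannot serve all energies.

Second, verify the distances yourself, because experience elsewhere is mixed. Compare with photoinjection below 2.5 eV, then with the radiolysis root-mean-square separation of roughly 7–8 nm, using 8–14 eV electrons and afterward your whole spectrum.

Third, if 5–15 eV electrons still go too far, examine transient anion capture before touching the elastic data. Its strength is fitted, so carry versions with and without it forward.

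Only then should you regenerate the coordinates and scan nitrate concentration.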